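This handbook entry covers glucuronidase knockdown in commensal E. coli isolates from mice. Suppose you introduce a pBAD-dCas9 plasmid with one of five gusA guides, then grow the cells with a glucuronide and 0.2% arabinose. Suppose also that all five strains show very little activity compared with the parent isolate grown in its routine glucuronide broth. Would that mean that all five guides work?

A GusA reading reflects both how strongly the culture turns on gusA and how much the guide blocks it. In BL21(DE3) carrying pBAD-dCas9 in LB, 0.2% arabinose leaves activity low without any guide. That is a risk to check in your isolate, so five low readings do not yet establish five good guides.

1. Build a no-guide version of the isolate carrying dCas9. The parent in routine broth differs in both plasmid and sugar, so it cannot isolate the guide's contribution.

2. Choose a few guides targeting the non-template strand within about 500 bp of the start codon, since these are likely to be strong.

3. Dilute overnight cultures 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide (pNPG). Grow every strain both with no added sugar and with 0.2% arabinose. This is the essential comparison, because it separates the effects of inducer and guide.

4. Include a no-guide culture lacking pNPG and sugar to define baseline activity.

5. Grow for 3 hours at 37°C, then wash, permeabilize and assay equal amounts of cells. Washing removes colored product formed during growth.

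6. Compare the no-guide cultures. If arabinose lowers their activity, the original readings are confounded. Normalizing to the lowered control cannot recover the range needed to tell guides apart.

7. Examine the guides without arabinose. In BL21(DE3), with dCas9 and guide on one p15A plasmid, the best give about 100-fold knockdown, probably through promoter leak. Uninduced knockdown also occurs in other enteric strains but can be weaker.

8. If all guides are weak, first try titrating arabinose from very low doses. A suitable dose may not exist, so require both better knockdown and preserved no-guide activity.

9. If good guides approach baseline uninduced, omit arabinose and score all five again under that condition.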